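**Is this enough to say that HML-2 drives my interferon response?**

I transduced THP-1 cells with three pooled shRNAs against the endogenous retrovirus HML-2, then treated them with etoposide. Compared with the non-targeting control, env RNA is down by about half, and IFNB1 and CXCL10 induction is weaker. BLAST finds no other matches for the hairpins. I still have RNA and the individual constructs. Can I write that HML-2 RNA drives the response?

**Best answer**

First check whether other endogenous retrovirus (ERV) families fell too. ERV double-stranded RNA (dsRNA) activates interferon and NF-κB signaling, which can drive ERV promoters. Silencing one family might therefore quiet distant ones, and BLAST cannot predict that. Evidence for such decreases is thin and feedback is unproven, so test your own cells.

1. Pick about five other families that are expressed or inducible in your cells, including distant ones with no hairpin match. Without expression data, start with HERV9NC, HERV4 and HERVK3.
2. Align and cluster each family's copies. Put primers in each cluster's least variable region, and confirm that they cannot amplify HML-2.
3. Run the panel beside HML-2, with no-reverse-transcriptase controls. Test each hairpin separately, with and without etoposide.
4. Calculate the fraction remaining as 2^(−ΔΔCt). ΔCt is family Ct minus reference-gene Ct, and ΔΔCt is knockdown ΔCt minus non-targeting ΔCt. Call a family spared only if its confidence interval excludes a meaningful drop.
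5. If others fall, write that the response weakened with reduced expression of several ERV families after targeting HML-2. Your target might start the effect while supplying little of the active RNA. If they hold steady, claim specificity among those tested.

To see whether dsRNA is involved, immunoprecipitate it and quantify each affected family against input. Use strand-specific reverse transcription too, because ordinary assays combine both strands and antisense env RNA can be several times more abundant than sense.

A reasonable, though unvalidated, test of feedback is to block interferon or NF-κB signaling in control cells. Feedback predicts that the other families will fall, and that restoring signaling in knockdown cells will raise them. Agreement among your hairpins argues against off-target silencing, but all three could trigger the same feedback.

The panel would matter less if your claim concerned only HML-2's own RNA or protein.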